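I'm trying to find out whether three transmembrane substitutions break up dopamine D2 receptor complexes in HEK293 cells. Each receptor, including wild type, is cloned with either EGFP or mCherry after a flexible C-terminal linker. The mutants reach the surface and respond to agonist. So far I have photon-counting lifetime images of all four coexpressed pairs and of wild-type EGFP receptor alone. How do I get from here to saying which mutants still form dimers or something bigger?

Your most important missing samples are the three mutant EGFP receptors on their own. Despite normal signaling, a mutant's donor can have a different lifetime before any transfer occurs. Suppose its baseline were 10% longer than wild type's. A real efficiency of 9% would then read as roughly zero. How common such shifts are is unknown, so check all three.

Run eight transfections per session, each receptor with and without its mCherry partner, and add a non-interacting membrane control. Inspect the donor-only values first, checking the construct and emission spectrum of any outlier. Then take E = 1 − τDA/τD from each receptor's own amplitude-weighted paired (τDA) and donor-only (τD) lifetimes.

For assembly size, titrate donor to acceptor from 1:1 to 1:40, measuring expression and keeping density low. Pool membrane photons and divide each normalized paired decay by its own normalized donor-only decay. Fit (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), allowing for instrument response, to obtain donor fractions xᵢ and transfer rates kᵢ. Plot Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ against acceptor fraction. A flat trend fits dimers, while a rise suggests larger complexes if crowding is excluded. Confirm association by co-immunoprecipitation.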